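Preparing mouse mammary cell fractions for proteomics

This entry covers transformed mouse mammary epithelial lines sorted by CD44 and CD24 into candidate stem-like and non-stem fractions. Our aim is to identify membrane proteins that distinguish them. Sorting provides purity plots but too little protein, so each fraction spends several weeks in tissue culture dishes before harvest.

1. Make your first candidate DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, because it can keep both human fractions stable on plastic for around a month.
2. Do not default to mammosphere medium, because attached stem-like cells can yield epithelial CD24-high offspring within two weeks while the non-stem fraction dies.
3. Before scaling up, compare both fractions' survival, markers and shape over 14 days in each candidate medium, because findings vary between laboratories and mouse cells may differ.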